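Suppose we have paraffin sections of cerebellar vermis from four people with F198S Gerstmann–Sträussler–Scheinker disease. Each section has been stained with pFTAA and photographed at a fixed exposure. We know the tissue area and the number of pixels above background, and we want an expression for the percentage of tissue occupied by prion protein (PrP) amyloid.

Take the numerator from thioflavin S-positive cores confirmed by mid-region PrP immunostaining on neighbouring sections, excluding rims that stain for amyloid-β (Aβ). The reason follows from what makes a pixel bright.

Let C be true core area and R be rim area. If a dye detects fractions f and g of these, then, ignoring background:

Fluorescent area = fC + gR.

Simple thresholding assumes that f is one and gR is zero. In F198S cerebellum, however, pFTAA and HS-84 can leave cores dark while lighting their surroundings. Then f approaches zero and only gR remains. That term can be larger or smaller than C, so no fixed correction recovers the answer. Labelling of A117V plaques does not establish f here, and an absence of tau does not remove R.

Thioflavin S restores the core term, but it also binds Aβ, so rims must still be masked out. This gives:

Amyloid load (%) = 100 × confirmed core area / sampled tissue area.

The evidence for this dye behaviour is limited and qualitative, and the rim is only probably Aβ. Check your own sections by double labelling.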